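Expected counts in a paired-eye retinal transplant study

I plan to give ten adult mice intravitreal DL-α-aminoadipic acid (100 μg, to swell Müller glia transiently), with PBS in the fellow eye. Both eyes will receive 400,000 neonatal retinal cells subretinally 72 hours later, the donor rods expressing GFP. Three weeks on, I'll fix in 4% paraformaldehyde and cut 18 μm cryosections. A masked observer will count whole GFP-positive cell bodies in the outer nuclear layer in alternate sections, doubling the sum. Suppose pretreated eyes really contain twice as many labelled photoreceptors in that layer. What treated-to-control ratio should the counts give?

The obvious expectation is a ratio of about 2:1. Counting alternate sections samples half of each retina, and doubling the sum scales both eyes equally. Any proportion of cells missed or overcounted cancels in the ratio, provided it is the same on both sides.

What could undo this is a counting error peculiar to the treated eye. Since aminoadipic acid swells Müller glia, one might wonder whether it also enlarges photoreceptors enough for a single cell to be counted twice. To appear in two counted sections, a cell body would have to cross the entire 18 μm section skipped between them. A mouse rod cell body is roughly 5 μm across, so it would need to grow to more than three and a half times its diameter, or roughly fifty times its volume. An intact rod could not swell that much. The drug also acts preferentially on glia, which take it up, and that transient swelling should have resolved long before fixation, 24 days after injection. Even a cell that did span three sections would appear only as fragments, which the rule of counting whole cell bodies excludes.

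That rule will omit some cells cut at the section surfaces, so the absolute totals may run somewhat low. With similarly sized rods and the same section thickness, however, both eyes lose the same fraction. Masking keeps the observer's decisions about borderline cells from favouring either side.

Individual pairs will scatter, because subretinal injections vary, so calculate the ratio within each mouse and summarize the ten as a geometric mean with a confidence interval. The straightforward expectation holds, and the counts should give a treated-to-control ratio of about 2.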